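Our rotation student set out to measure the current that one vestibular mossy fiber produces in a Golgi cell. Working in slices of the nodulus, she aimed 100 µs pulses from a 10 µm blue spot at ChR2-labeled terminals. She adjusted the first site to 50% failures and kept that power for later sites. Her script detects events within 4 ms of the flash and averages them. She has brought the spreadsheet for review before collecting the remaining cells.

An amplitude taken from this spreadsheet could be two to three times too small. Near threshold, an illuminated terminal can give late, irregular responses about the size of miniature currents. The proposed reason is that slow depolarization admits less calcium, releasing roughly one vesicle. The 50% rule comes from electrical stimulation, where a full spike invades a resting terminal.

The essential repair is to measure on each terminal's own plateau.

1. Find an isolated responsive site. Increase energy, calculated as power × duration, from subthreshold upward, with 80–100 sweeps at each level.
2. Extend detection to at least 10 ms, since the present window can score late events as failures. Graph success amplitude, failure rate, latency and jitter (the SD of latency) separately.
3. Fit mean response against energy with a sigmoid. To compare sites, divide energy by the half-recruitment value. That value can differ about twentyfold, which rules out a shared setting.
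4. Select the lowest energy where amplitude and failures have both settled. Look for roughly 1–2 ms latency and 0.1–0.2 ms jitter, and accept that some failures may persist.
5. Average successes from this plateau alone. Growth just above threshold need not signal a second fiber, but another jump after the plateau is suspect.
6. Test isolation at the working energy by displacing the spot in 2 µm increments. Responses should be gone within about one spot diameter. The small spot is what selects the fiber, and excess light widens the activated area.
7. Confirm block by TTX. Because this does not establish normal release, also compare amplitudes with miniature and electrically evoked currents.

The evidence is narrow, the mechanism is inferred, and other labs have had mixed results. Different opsins, longer pulses, potassium channel blockers, or illumination of somata or distant axons may change the outcome. She should treat these numbers as guides and see what her own curves show.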